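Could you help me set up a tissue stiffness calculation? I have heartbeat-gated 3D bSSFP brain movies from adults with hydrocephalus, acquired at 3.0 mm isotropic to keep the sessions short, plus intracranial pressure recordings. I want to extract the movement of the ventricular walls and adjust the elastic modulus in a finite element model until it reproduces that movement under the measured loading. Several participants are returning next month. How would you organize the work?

Use those return visits to acquire finer images before fitting anything. In a linear elastic model under fixed loading, stiffness varies inversely with displacement, so overstated motion makes the brain look too soft.

Phase-based optical flow can extract these tiny shifts, but it may overstate them at voxel sizes past about 1.8 mm. You might expect large voxels to give conservative values. However, the algorithm works from brightness, and changing fluid signal within a ventricular boundary voxel could masquerade as wall movement. This mechanism is still a hypothesis, and the size of the bias is unknown.

1. Choose one acquired resolution between 1.2 and 1.8 mm for everyone returning.
2. Run that protocol and the old one twice each in willing participants. Process them with equal matrices and smoothing in millimetres, then compare the protocol gap with the repeat error.
3. Verify the fine-resolution tissue amplitudes against DENSE, since your model needs true distances.
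4. Fit the modulus using the verified measurements.

Leave the archive out unless the protocols agree. Interpolating it onto a finer grid cannot unmix its voxels.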